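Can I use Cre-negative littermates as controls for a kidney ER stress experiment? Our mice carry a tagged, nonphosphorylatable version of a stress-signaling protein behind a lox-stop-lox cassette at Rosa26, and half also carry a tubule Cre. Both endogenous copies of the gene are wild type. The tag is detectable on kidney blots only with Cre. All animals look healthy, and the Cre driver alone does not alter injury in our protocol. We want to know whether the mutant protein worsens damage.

Yes, those littermates are the right controls. Healthy Cre-negative mice become doubtful controls when they are homozygous mutants that depend on a transgene for all their wild-type protein. In that design, abundant mRNA may supply little functional protein, the mutant protein competes with it, and animals that developed normally can die under acute stress. You would then need littermates with an endogenous wild-type allele.

Your Cre-negative mice already have two such alleles under their native regulation. Your blots also indicate that the stop cassette keeps the mutant protein off. Their stress response therefore does not depend on a rescue, and there is no reason to breed an extra heterozygous group or estimate the transgene's share of functional protein.

Go ahead with Cre-positive and Cre-negative littermates, each given either the stressor or vehicle. Match them for age and sex, randomize treatment, and score the kidneys blind, with your usual monitoring and humane endpoints. Since you have checked the driver alone, extra injury in the challenged Cre-positive group can reasonably be attributed to expression of the mutant protein.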